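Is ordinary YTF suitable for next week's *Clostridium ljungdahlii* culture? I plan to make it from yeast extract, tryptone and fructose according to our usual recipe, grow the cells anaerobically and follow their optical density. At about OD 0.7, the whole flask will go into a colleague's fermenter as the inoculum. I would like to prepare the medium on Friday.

Your target is an inoculum at OD 0.7, and plain YTF is adequate up to about OD 1. The medium does run short of iron for this organism, causing metabolic rate to level off with fructose remaining. That matters when you want the fastest complete batch or intend to report what the organism is capable of. Your flask only has to supply growing cells at a density the ordinary recipe supports. Make your usual YTF on Friday and transfer at OD 0.7 as planned.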